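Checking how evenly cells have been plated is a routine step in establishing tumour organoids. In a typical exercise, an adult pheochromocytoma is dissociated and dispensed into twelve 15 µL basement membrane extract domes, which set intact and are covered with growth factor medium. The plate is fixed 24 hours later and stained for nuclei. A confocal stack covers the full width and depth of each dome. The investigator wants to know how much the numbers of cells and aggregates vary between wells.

Counting within the domes is appropriate here. It becomes misleading in longer pheochromocytoma cultures, where cells can leave the matrix at about one week and produce organoids outside it at about two. By about four weeks, the cells inside may also have drawn together into a dense cluster that passes for an organoid. Such cultures need imaging, feeding and collection across the whole well.

This plate was fixed at 24 hours, long before those developments, so the existing stacks contain the population of interest. Proceed with the ordinary analysis.

1. Apply the same nuclear segmentation settings to every stack, working in three dimensions so that each nucleus is counted once.
2. Check several fields by eye, especially where nuclei touch.
3. Choose one size threshold for aggregates, and record total nuclei and aggregates for each dome.
4. For each measure, calculate the coefficient of variation as 100 × standard deviation ÷ mean across the twelve wells.

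Report the results as plating uniformity. Aggregates at this age reflect the starting suspension and should not be called new organoids.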